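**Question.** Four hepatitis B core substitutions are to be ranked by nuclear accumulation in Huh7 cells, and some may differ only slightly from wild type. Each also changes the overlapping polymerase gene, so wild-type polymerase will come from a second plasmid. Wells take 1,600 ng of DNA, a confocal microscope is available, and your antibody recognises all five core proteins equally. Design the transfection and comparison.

**Model answer.** Substitutions often raise fears of lost antibody binding, but this antibody detects every variant equally.

The open decision is how much of an added protein to supply when small differences are at stake. Once a component greatly exceeds its normal level, distinct variants can behave alike. Two signalling proteins of unequal potency, for example, can give the same reporter reading after a day of overexpression, probably because both have hit the response's ceiling.

The temptation here is to add enough polymerase to be sure of reaching every cell. Although no shared mechanism is implied, this too can flatten a comparison, because surplus polymerase tends to keep core cytoplasmic. Mildly nuclear mutants could be ranked alongside wild type.

Start with polymerase plasmid at less than a fifth of the core plasmid's mass: 200 ng with 1,400 ng, identically for all five constructs. As this is only a rough guide, test 0, 50, 100 and 200 ng on a nuclear mutant, keeping core constant and filling with empty vector. Choose a lower dose if nuclear signal drops across the series.

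Measure wild type at a few doses and times, because it can be nuclear while its level is still low. Then compare all variants at one dose and time with that antibody, and verify similar expression by Western blot before ranking them.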